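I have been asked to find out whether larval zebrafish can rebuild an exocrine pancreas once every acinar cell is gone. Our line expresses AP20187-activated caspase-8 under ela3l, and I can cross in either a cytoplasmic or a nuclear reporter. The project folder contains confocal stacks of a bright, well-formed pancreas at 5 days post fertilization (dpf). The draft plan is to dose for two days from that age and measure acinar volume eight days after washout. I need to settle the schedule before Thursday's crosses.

Acinar tissue keeps dividing rapidly until about 7 dpf, however finished it looks in these stacks. If I dose from 5 dpf, I should expect around a twentieth of the tissue to remain and start growing promptly, probably because immature cells turn on the transgene after the drug is gone. Their expansion could hide any contribution from progenitors, so the start date is the main thing to change.

1. I will add 5 µM AP20187 at 7 dpf and wash it out at 9 dpf, keeping vehicle-treated siblings alongside. If our rearing conditions alter growth, I will first find the drop in division with 48-hour EdU labeling of untreated larvae at successive ages, then pilot ablations on either side of it.
2. I will collect larvae 0, 2, 4, 6 and 8 days after washout, each group after 48 hours in EdU. Day 8 alone would mislead me, since early and late treatments look alike by then.
3. I will divide treated volume by age-matched control volume and judge completeness at days 2–4, once dying cells have had time to clear.
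4. I will count reporter-positive nuclei, because fluorescent debris can pass for cells, and confirm the loss by qPCR for ela3l and trypsin.
5. I will look for cells carrying both reporter and EdU through day 4. There should be almost none. If there are many, I will start later, since extra drug cannot kill a cell that lacks the caspase construct.

I expect virtually total loss, a pause of about four days, and then faster recovery. I will also stain for carboxypeptidase A, because a handful of ptf1a-positive, ela3l-negative cells persist in the pancreatic head. They probably supply the new tissue, but proving that would take permanent lineage tracing. Nor is 7–9 dpf a proven optimum, so I will keep all the checks.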